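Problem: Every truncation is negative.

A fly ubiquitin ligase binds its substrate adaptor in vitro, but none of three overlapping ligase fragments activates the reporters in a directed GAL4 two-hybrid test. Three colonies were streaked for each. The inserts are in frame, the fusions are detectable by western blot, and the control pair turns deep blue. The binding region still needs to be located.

Sample more colonies before recloning. True binding may register in just 5–20% of co-transformants, and three picks would then miss it at least half the time. Grid 100 unpooled colonies per construct, including the full-length ligase and both empty-vector controls, onto reporter and plasmid-selection plates. Score the share of viable colonies that grow blue. An excess over controls by Fisher's exact test, repeated in another transformation, indicates interaction even when most colonies fail. This behavior is thinly documented, so look for it with the full-length ligase and verify rare positives by pull-down.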